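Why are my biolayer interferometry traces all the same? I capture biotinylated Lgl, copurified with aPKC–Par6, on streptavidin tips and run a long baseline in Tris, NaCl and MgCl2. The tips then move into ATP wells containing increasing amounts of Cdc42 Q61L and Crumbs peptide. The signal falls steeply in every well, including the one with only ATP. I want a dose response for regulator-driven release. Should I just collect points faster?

Your baseline buffer contains no ADP, and presumably neither did your purification buffers. In cells, aPKC probably stalls on Lgl holding ADP from its first phosphorylation, and Cdc42 and Crumbs appear to hasten that ADP's departure. Isolated complexes mostly behave as though the pocket is empty, so ATP drives release unaided. Faster acquisition would only record that bypass in more detail.

Put 10 µM ADP in the baseline wells, with 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. Try 10–15 minutes and keep ADP in the release wells, though both choices need verifying. Work at 16 °C if your instrument allows it. Move the tips directly into regulators plus 100 µM ATP, subtract matched Lgl-only references, and compare early slopes with ATP alone.

The empty pocket is inferred from release on beads, so check your tips by running ATP alone with and without loading. Loading should flatten that trace, and the regulators should bring the decline back. If a quick drop remains, load longer or increase the ADP.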